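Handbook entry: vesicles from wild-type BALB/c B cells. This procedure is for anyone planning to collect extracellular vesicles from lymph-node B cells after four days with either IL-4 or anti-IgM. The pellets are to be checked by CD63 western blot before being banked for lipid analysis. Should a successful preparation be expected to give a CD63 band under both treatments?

1. Do not count on it. In seven-day splenic B-cell cultures from Cγ1-Cre CD63-emGFP mice, IL-4 alone reliably gives only CD9, while lipopolysaccharide plus IL-4 gives strong CD9, CD81 and CD63. Our wild-type cells may behave differently, especially for CD63.
2. Blot all three markers once for each treatment, with a positive control, because an unsuitable marker could fail usable material.
3. Include a pellet from an equal volume of incubated cell-free medium, since serum may contribute signal.
4. For each treatment, bank preparations using a marker that clearly exceeds this blank.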